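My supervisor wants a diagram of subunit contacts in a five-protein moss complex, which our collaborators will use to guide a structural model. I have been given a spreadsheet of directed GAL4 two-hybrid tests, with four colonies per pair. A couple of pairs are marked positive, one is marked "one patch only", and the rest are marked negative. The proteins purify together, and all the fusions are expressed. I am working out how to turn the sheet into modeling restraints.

The missing connections will shape this model, and I cannot trust them yet. Genuine partners may trigger the reporters in only one colony out of five to twenty. At one in twenty, four colonies all fail with probability 0.95^4, or about 80%. That lone patch could also be a real contact.

Before drawing anything, I will retest the negative and doubtful pairs with 100 separate colonies each, matching that number for both empty-vector controls. Pooling would conceal the frequency I need. I will patch each colony lightly onto plasmid-selection medium and quadruple dropout with X-α-Gal, then count blue, growing patches among viable colonies on day four.

A pair earns a line if it exceeds its controls by Fisher's exact test and does so again after a new transformation. Rare responders also need a pull-down. Pairs with no positives get "not detected, below about 3% of colonies", and I will not force those subunits apart in the model. Nor will I weight contacts by frequency, since it does not measure affinity. It is unclear how widespread low response rates are, so my counts must settle that for this complex.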